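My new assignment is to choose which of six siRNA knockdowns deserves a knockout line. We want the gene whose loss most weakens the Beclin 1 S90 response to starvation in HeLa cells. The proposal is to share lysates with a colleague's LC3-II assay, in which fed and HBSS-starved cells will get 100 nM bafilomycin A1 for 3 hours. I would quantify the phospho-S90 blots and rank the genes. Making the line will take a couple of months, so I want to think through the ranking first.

The ranking depends on each knockdown's fed baseline, and the proposed lysates won't give me a clean one. That bafilomycin treatment induces S90 phosphorylation in fed HeLa cells. Subtracting such a baseline can understate the starvation response. I also can't assume an equal error across knockdowns. If one changed the response to the drug, I could mistake that for a change in the response to starvation and knock out the wrong gene.

So the essential change is to add vehicle wells. Here is how I'll proceed.

1. I'll give each of the six siRNAs and a nontargeting control four conditions: fed and starved, each with vehicle or bafilomycin. That makes 28 wells per independent repeat.
2. I'll confirm knockdown, harvest the wells together with phosphatase inhibitors, and include the control lysates on every gel.
3. I'll measure phospho-S90 and total Beclin 1 within the linear range and calculate their ratio for each lane.
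4. For each siRNA, I'll subtract the fed vehicle ratio from the starved vehicle ratio. A difference suits these data because the fed HeLa signal is minimal, making fold changes unstable.
5. I'll divide that difference by the nontargeting control's difference from the same blot. The smallest fraction marks the weakest remaining response.
6. I'll compare the control's fed vehicle, fed drug and starved vehicle ratios to gauge the drug effect in our hands. That comparison stays out of the ranking.
7. My colleague will read LC3-II flux from the drug and vehicle pairs.

Could an antioxidant save me the extra wells? Pretreating with 5 mM N-acetylcysteine for 1 hour blocks the drug-induced band in HeLa cells, but its effects on starvation signaling and flux are unsettled, so I'll keep it out of this comparison.

I'll recommend the gene whose knockdown most consistently reduces the drug-free response across repeats.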